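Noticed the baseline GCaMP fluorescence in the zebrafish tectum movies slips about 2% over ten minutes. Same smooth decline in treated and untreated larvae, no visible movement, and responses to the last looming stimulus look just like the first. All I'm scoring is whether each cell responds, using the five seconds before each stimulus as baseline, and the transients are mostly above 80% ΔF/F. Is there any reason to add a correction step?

No, you don't need a correction. A 2% decline over ten minutes amounts to about 0.02% across a five-second baseline, which is negligible beside transients of 80% ΔF/F, and taking a fresh baseline before each stimulus already handles slow drift. It is probably mild photobleaching, and with the same decline in both groups and stable responses, it won't bias your comparison.

Keep scoring as you are, and note in your methods that baseline fluorescence fell by about 2% in both groups and that ΔF/F was calculated against the five seconds preceding each stimulus.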